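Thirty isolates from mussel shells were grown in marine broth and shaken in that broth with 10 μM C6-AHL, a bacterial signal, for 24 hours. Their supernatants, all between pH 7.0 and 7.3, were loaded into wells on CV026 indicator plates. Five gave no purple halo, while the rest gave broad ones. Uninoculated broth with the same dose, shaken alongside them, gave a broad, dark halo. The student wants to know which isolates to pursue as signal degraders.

Most people would pick the five isolates without halos, and following the signal through the experiment shows that this is right.

CV026 makes pigment in response to intact AHL. The amount reaching it follows a simple balance:

Signal remaining = signal added − loss due to medium − loss due to cells.

A blank well implicates the cells provided that the medium leaves enough signal and lets the reporter respond. That condition can fail in seawater-based R2A or casamino acids media, which can erase the halo unaided. Cells grown in those media are therefore pelleted and incubated with AHL in phosphate-buffered saline.

Here, the uninoculated broth sets the last term to zero, and it gave a strong halo after the full incubation. The medium thus preserves both ample signal and the response. The culture pH values also argue against alkaline inactivation. The missing halos can be attributed to the cultures, and no buffer transfer is needed.

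Take the five forward to the usual confirmation, using heat-killed cells to check for adsorption and mass spectrometry to verify depletion.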